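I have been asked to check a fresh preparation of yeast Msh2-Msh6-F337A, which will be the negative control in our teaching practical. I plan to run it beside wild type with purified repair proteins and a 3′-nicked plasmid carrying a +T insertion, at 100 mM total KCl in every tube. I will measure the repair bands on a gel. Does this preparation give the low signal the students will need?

Do I need more than one buffer for this? I would if I were about to declare a mutant proficient. Msh2-Msh6-S1036P looks normal at 100 mM KCl, although at 140 mM it activates Mlh1-Pms1 poorly and its repair falls while wild-type repair holds. That is only one mutant, but it is enough to make me check any apparent pass in repair and nicking at both concentrations.

My protein, though, is F337A. It is defective in recognizing the mispair, and its failure to repair is already evident at 100 mM. I am confirming a defect under conditions where it is known to show. A higher salt concentration and a Southern blot would not change whether I can use it in the practical.

I will go ahead with the single buffer, running wild type, F337A and a background tube without Mlh1-Pms1. If wild type gives clear repair bands and F337A gives much weaker ones, I will aliquot the preparation as our negative control.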